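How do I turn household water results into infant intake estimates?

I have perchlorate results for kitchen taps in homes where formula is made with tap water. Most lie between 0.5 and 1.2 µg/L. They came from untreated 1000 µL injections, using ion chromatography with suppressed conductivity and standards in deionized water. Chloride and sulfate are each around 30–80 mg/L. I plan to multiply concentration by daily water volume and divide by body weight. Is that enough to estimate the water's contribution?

Best answer: First have the lab measure recovery in comparable perchlorate-free water, spiked across your range and injected at 1000 µL. Recovery is that response divided by an equal deionized-water standard's response.

Then use intake = (reading ÷ recovery) × daily volume ÷ body weight, matching recovery to each sample's anions and level.

Otherwise, intakes could be 30–50% low. Large injections leave perchlorate distorted on the major anions' tail, and the lowest concentrations suffer most. Other labs report varying effects, so keep the estimates provisional until you have checked some samples by mass spectrometry.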